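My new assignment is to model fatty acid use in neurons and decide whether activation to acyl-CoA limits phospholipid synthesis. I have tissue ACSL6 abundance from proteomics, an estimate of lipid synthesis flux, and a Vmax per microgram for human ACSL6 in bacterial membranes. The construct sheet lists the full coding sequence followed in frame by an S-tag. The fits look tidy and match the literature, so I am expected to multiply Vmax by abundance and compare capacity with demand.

That S-tag sits on the C-terminus, where a short extension can cut ACSL6 activity per enzyme about tenfold relative to N-terminal tagging without spoiling the curves. My model could invent a bottleneck. Matching papers offer no comfort if they tagged the same end.

I will request N-terminally His-tagged and untagged versions, both ending at the native residue. Reports conflict, so I must check them against the old construct, expressed separately and quantified with one anti-ACSL6 antibody. The remeasured Vmax goes into my model, with the untagged value taking precedence.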